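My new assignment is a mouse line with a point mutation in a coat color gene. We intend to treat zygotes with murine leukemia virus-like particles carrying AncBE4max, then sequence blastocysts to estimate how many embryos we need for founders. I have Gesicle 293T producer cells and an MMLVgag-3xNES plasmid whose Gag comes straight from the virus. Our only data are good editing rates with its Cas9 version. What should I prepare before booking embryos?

I should build the AncBE4max fusion with human-codon-optimized Gag, make a native version as the control, and keep the Gag-Pol helper as it is. Simply swapping out Cas9 would leave editor supply limited by the native Gag sequence. I might then mistake poor blastocyst editing for a feeble deaminase or vigorous embryonic repair.

One extra construct buys about double the editor content with this fusion and these producers. I'll verify that in independent preparations, using a FLAG tag on the cargo for one ELISA and p30 for another. Then I'll compare editing in cultured mouse cells at several sites, including ours, at doses low enough to avoid saturation.

Recoding raises editing in cultured mouse cells, but embryo editing can stay low even with recoded particles. I therefore can't calculate founder numbers from either the culture results or our Cas9 rates. I'll book only a small embryo pilot with measured, recoded particles, and size the full experiment from those blastocysts.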